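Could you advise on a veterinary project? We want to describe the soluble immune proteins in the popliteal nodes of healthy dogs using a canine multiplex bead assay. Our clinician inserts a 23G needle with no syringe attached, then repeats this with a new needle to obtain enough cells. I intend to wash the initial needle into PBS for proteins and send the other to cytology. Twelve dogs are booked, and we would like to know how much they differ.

A quick analysis could report differences between dogs that really reflect how little fluid each needle collected. Washing dilutes a few microliters roughly a hundredfold, pushing poorly recovered proteins below detection. In human neck nodes, the second pass appears to give fuller, steadier profiles even when bloodier. Support for that is limited, and it may not transfer to dogs, so begin with a pilot.

1. Wash each needle four times with 1 mL of ice-cold PBS, keeping every wash separate.
2. Centrifuge at 400 g for five minutes and store the supernatants at −80°C. Combine only the cells for cytology.
3. Load an identical needle with each dog's capillary blood, wash it with 1 mL of PBS, and treat it likewise.
4. Assay that control alongside wash one from each pass. With a fixed detection rule, count the aspirate proteins missing from blood, then compare overall abundance and correlation between dogs.

Use wash one of the second pass unless your pilot favors the first. Let the blood control, rather than color, tell you whether carryover explains the signal.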